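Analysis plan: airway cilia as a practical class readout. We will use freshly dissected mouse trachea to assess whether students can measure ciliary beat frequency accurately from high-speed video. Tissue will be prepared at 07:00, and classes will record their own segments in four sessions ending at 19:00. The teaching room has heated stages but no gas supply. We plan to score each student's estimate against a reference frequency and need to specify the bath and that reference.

Segments will be dissected and held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, which sustains beating for twelve hours without added calcium, magnesium or buffer. Glucose is required because frequency otherwise falls within hours. With it, frequency climbs by roughly a third, so a single morning reference would unfairly penalize evening students. Each estimate will instead be scored against an instructor's recording from the same mouse in the same session. Because evidence for this bath is limited, we will rehearse the full day first.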